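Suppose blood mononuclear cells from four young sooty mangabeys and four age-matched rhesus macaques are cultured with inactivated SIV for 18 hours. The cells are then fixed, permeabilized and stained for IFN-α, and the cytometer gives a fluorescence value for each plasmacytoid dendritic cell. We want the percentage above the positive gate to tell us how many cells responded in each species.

Let a cell produce IFN-α at rate r(t). Until brefeldin A is added at time b, the product is largely exported. The stainable amount is therefore approximately

S = ∫ r(t) dt, taken from b to 18 hours.

A cell counts as positive only when S exceeds the detection threshold. If production has mostly ended by b, S approaches zero however large the burst was.

Both species induce IFN-α strongly by 2 hours. Macaques sustain expression, so S stays large with b = 8. Mangabeys shut down earlier, so the same choice pushes real responders below threshold. Identical treatment thus yields unequal undercounting.

It follows that b belongs near the onset. Add 10 µg/mL brefeldin A at 2 hours in both species. The model ignores drug effects on induction, so it does not justify going earlier. Process blood promptly too, since delay may lower r itself in mangabeys.

These kinetics rest on sparse bulk mRNA evidence. Check them by comparing b = 2, 4 and 8 on one draw.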